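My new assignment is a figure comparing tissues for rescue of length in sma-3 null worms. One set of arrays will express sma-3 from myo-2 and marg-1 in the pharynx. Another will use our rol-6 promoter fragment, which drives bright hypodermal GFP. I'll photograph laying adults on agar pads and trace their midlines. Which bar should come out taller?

This design lets a driver stand for a whole tissue on the strength of a reporter. A reporter shows where expression happens, but can't promise that a different protein will be present when needed.

Since rol-6 encodes a collagen, its promoter follows the molts, possibly leaving gaps in Smad supply. Whatever the cause, it can give no rescue alone. The pharyngeal bar may well be taller, and readers would wrongly dismiss the hypodermis.

I'll build the hypodermal set with elt-3, a better first bet than rol-6 or dpy-7. Not every lab sees that ranking, so I'll test it against rol-6 in several lines, with native-promoter rescue for scale. I'll also add a bar for rol-6 co-injected with both pharyngeal constructs. It can add substantial length there despite failing alone, so I need that comparison before excluding the tissue.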